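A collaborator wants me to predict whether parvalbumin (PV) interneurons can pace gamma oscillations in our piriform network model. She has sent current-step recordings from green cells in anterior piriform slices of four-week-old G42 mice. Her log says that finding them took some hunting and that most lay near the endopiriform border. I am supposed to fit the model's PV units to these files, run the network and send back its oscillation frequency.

The frequency will depend on what these cells are. Scarce, deep labeling can mean that a reporter has picked out another population. Although G42 marks fast-spiking PV cells in neocortex, in piriform I should expect adapting cells near 450 MΩ, with 1 ms spikes and rates topping out around 70 Hz. Local PV-Cre cells are nearer 75 MΩ, 0.4 ms and 190 Hz. Fitting her files directly could make my PV units integrate about four times too slowly and fire with far too little input.

Before simulating, I will request piriform PV-Cre recordings, plus any neocortical G42 cells from her slices to check technique. I will z-score resistance, time constant, rheobase, half-width, maximum rate, adaptation ratio, sag and interspike interval variability, then apply Ward clustering. If her cells separate from the local benchmark, I will fit the PV units to PV-Cre data alone. Hers can become a separate population, with PV status unknown until stained. My expected values have only thin support from young animals, so the actual fits must come from age-matched traces.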